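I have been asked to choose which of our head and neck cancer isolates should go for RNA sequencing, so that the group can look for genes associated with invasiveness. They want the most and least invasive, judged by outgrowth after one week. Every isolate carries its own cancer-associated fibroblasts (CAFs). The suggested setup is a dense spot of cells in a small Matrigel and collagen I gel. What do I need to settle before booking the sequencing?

The gene list can only be as good as my two groups, so I need outgrowth to mean invasion. In the suggested gel it won't. Dense cultures of this kind contract collagen-enriched gels and break them down about five days in. I could call an invasive isolate non-invasive because its gel had shrunk, and sequencing would never reveal my mistake.

It could be that collagen activates the CAFs, or just that the mixture is easier to gather up. I don't need to know which. Nor can I simply use a little less, since there is no defined safe dose. The collagen goes.

That leaves me needing another source of invasion, because ordinary serum medium on Matrigel would give me small tumoroids that stay put. The medium does the job, so my plan is this:

1. I'll mix complete Endothelial Cell Growth Medium 2 half and half with CAF-conditioned DMEM/F12 containing 10% serum.
2. I'll expand every isolate in that mixture, since endothelial medium alone on plastic would leave me spheroids without CAFs. Cultures on plastic eventually contract even in the mixture, so I'll harvest before then.
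3. I'll set 30 µL of pure 4 mg/mL Matrigel per well in a 96-well imaging plate for two hours.
4. I'll spot 5,000 cells at one surface point, feed with the mixture, and measure outgrowth on day seven.

I could inject the cells in 5 µL into an extra 10 µL of unset Matrigel, but surface spotting is the version known to last seven days, and it answers the question.

If the group later wants invasion through collagen fibres, I'll first photograph seeded and cell-free gels of both compositions daily, in assay medium, to see whether and when each isolate contracts them. For the present job, I'll pick the sequencing groups from the pure Matrigel plates.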